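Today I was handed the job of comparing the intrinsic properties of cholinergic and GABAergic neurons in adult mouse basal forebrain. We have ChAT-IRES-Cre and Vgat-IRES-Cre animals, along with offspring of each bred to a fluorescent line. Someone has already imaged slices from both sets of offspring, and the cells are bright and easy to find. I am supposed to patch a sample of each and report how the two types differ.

A rushed comparison could count cholinergic cells as GABAergic and make the two types look too alike. Those offspring carry a permanent label wherever Cre was ever active, development included. In the Vgat cross, that can take in anywhere from over half to nearly all of the cholinergic population. Virus given to adults reports only later Cre activity and catches just a few percent of those cells, so I want virus for Vgat. Patchy coverage won't matter when I need so few neurons.

I am much less worried about the ChAT cross. Typically almost every labeled cell is cholinergic, much as with virus. Still, experience differs from lab to lab, so I need to see our own staining.

I will work in this order.

1. I'll order hSyn-DIO-mCherry in serotype 10, starting at a few times 10^12 genome copies per ml.
2. I'll pick coordinates from the atlas and test them in a pilot surgery.
3. I'll put about 30 nl into one hemisphere of driver-only mice around eight weeks old, adding Cre-negative littermates and a few histology animals. Then I'll wait four weeks.
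4. Meanwhile, I'll immunostain the ChAT cross for ChAT at recording age. Within my target nucleus, double-labeled cells divided by all fluorescent cells should reach 95%. I'll drop any mouse with obvious off-target expression, and switch to virus if the cross fails overall.
5. I'll check the injected Vgat mice by in situ hybridization for Vgat. Label in the Cre-negative brains would mean reducing the titer or replacing the batch.
6. When those checks pass, I'll prepare 250 µm coronal slices in cold NMDG solution, patch clear of the needle track, and fill cells with biocytin for later identification.

If we add chemogenetic receptors later, I'll label the control cells virally as well, so that both groups come from the same population.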